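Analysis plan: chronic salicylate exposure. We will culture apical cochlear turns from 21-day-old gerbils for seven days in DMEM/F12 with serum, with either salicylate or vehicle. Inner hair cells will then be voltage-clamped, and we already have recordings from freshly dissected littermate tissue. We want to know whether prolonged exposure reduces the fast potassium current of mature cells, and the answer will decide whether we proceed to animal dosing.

First, buffer free calcium in both arms to about 40 µM with roughly 2.2 mM HEDTA, verifying the concentration in our medium. The calcium in ordinary DMEM/F12 closes most resting transducer channels, removing a depolarising current that maintains maturity. Cells stay recordable for at least eight days, but fast BK current disappears by about day 5. Vehicle cells would then have none left to lose, and salicylate could look harmless.

The primary outcome will be current near −25 mV, measured 0.7–1 ms after stepping from −84 mV. We will compare treated cells with both day-7 vehicle cells and fresh tissue, because low calcium may preserve only part of the current.

Hyperpolarising steps from −64 mV will check for the immature inward rectifier I_K1, which reaches about 100 pA by day 8 in ordinary medium. If salicylate lowers BK current and raises I_K1, we will consider an indirect effect through transduction.

These timings rest on few cells, so a pilot will confirm that vehicle cultures retain measurable BK current.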